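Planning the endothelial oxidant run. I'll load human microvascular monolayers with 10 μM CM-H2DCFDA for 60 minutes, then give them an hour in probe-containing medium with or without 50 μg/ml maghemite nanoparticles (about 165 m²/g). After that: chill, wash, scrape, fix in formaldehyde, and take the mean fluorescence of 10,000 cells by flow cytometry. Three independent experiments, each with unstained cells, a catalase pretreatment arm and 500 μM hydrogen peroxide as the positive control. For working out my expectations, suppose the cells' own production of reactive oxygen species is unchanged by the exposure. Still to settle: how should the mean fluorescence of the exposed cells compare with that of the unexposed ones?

Probe and particles share the medium, with roughly 80 cm² of oxide surface per ml. Could that surface oxidise the dye itself? To raise my reading, it would need to reach deacetylated probe, and the product would have to stay with the cells. Extracellular probe is largely still ester-protected and gets washed away. The responsive form is mainly cytosolic, while particles at one hour are mostly outside or in endosomes. Maghemite is also already ferric and a weak catalyst at neutral pH, so it should contribute little oxidant. I expect about the same mean fluorescence in exposed and unexposed cells, with a clear rise in the peroxide control.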